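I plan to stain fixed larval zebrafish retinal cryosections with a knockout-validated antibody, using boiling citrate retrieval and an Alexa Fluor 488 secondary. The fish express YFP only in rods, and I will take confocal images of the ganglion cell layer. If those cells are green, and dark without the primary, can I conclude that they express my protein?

**Best answer:** Your dye shares a channel with something already in the tissue, and bright signals can outlive harsh processing. For unknown reasons, rod YFP and DsRed can persist through boiling that quenches GFP, and through borohydride bleaching. Experience varies between labs, so anyone scoring rods should check a boiled, unstained section and use another channel unless it is dark. Their whole signal could otherwise be reporter.

To mislead you, though, the leftover fluorescence must lie in the cells being scored. Your ganglion cells make no YFP and sit across the retina from the rods. However brightly the rods glow, your answer is unchanged. So yes, stain as planned and read that result as ganglion cell expression.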